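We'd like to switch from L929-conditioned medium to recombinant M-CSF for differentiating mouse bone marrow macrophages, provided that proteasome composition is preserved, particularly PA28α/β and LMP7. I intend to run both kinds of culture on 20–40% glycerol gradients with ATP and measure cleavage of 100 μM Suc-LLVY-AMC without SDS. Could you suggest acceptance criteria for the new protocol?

Build your criteria around the proteins themselves, because matching cleavage curves could pass a protocol that changes composition. Even complete, constitutive absence of PA28α/β scarcely alters this readout. Absence of LMP7 reduces it without reducing cores, but laboratories get conflicting answers, including unchanged or greatly increased activity in other preparations.

1. Split each marrow harvest between the two media, and set your acceptable difference in advance.
2. Quantify PA28 and LMP7 on blots within the linear detection range. Give this comparison the most weight.
3. Grow wild-type cells and both knockouts in parallel. Verify them by blot, then compare their gradients at equal protein input over independent cultures.
4. Probe native gels for α4, Rpt6 and PA28β to compare cores and caps, since total PA28 doesn't reveal how much is bound. Free PA28 must resolve from the core-associated form.

Keep cleavage as a preliminary batch screen only for a protein whose knockout reliably shifts it, in either direction. Switch to M-CSF if both protein levels and the assembly pattern meet your limits.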